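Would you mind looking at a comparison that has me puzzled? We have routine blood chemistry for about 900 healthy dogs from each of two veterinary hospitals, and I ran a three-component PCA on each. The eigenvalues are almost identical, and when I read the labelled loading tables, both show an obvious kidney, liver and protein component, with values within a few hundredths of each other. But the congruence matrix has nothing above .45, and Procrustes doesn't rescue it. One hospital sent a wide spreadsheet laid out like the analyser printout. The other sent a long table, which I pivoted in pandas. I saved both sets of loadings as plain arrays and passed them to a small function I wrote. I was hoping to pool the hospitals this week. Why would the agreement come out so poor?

My bet is that the analytes are in different orders. Pandas normally sorts columns when pivoting, while the spreadsheet follows the analyser. Plain arrays lose the labels, so your function would compare unrelated analytes. Procrustes rotates components but cannot repair mismatched rows.

Print both analyte lists side by side. With analytes as rows, use load_b = load_b.loc[load_a.index] before converting to arrays. Matching components should then exceed .95 in absolute congruence.

If the orders already agree, test your function on one array against itself. You should get a 3 by 3 matrix with ones on the diagonal. Otherwise, check the transpose and normalisation.

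Pooling looks promising. Join by analyte name, confirm the units match, and centre within each hospital so analyser offsets don't become a component.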